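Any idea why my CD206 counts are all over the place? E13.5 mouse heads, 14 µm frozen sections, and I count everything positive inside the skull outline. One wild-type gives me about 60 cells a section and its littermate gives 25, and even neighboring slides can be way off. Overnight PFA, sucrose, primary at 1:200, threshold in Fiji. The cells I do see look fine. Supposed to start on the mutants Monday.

My best bet is that you're counting different amounts of meninges. At E13.5, most CD206 cells in your outline sit in the meninges and surrounding mesenchyme, with few in the brain itself. Section level and angle could explain the littermates, while torn or lifted meninges could explain neighboring slides.

Put your highest and lowest sections side by side and compare anatomy in DAPI. If the levels differ, match them by landmarks such as the eyes and ventricles. If the rim is patchy, use charged slides, dry for an hour and wash gently.

Next I'd suspect thresholding, which easily splits or merges these thin cells. Hand count six images blind, requiring a nucleus for each cell. If the spread shrinks, fix your acquisition settings and detect nuclei with surrounding CD206, or simply count manually.

If matched, intact sections still differ, look for uneven staining, which shows as dim slides or patches. Stain everything in one run, level and fully covered in a humid chamber.

Leave out macrophages on the ventricular surface, which have no tissue around them and can detach from frozen sections. If you need those, keep some brains unfrozen, cut 500 µm vibratome slices in agarose, and cover each with more agarose before staining to hold the cells in place.

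For Monday, take five or six matched sections per embryo and report cells per millimeter of intact meninges, scoring parenchyma and choroid plexus separately. Average per embryo, and check staging by limb shape. If your two wild-types still disagree after recounting, collect and freeze the mutants on schedule, but hold off cutting them.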